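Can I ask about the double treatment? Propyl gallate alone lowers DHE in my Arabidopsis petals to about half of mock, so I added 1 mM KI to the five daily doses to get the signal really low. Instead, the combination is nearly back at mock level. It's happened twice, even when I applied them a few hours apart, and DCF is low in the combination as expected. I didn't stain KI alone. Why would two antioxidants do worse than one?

My best bet is that KI raises the DHE signal on its own, cancelling the drop from propyl gallate. The two aren't interchangeable: propyl gallate scavenges radicals, including superoxide, which DHE mainly reports, while iodide removes peroxide. Low DCF with higher DHE is what I'd expect from repeated KI in mature petals.

The explanations I'd consider, likeliest first, are these:

- Five days of KI increases superoxide. Peroxide seems to hold superoxide in check, so removing it shifts the balance. The mechanism is unknown, and KI can have the opposite effect in other tissues, so you need to stain KI alone.
- The combination injures the petals, changing dye uptake or retention. Damaged cells can have bright DHE nuclei and hold DCF poorly, so check sibling petals with Evans blue and reduce the doses if they stain.
- The treatment adds red autofluorescence, which unstained petals will reveal and let you subtract.

A direct reaction between the compounds is less likely, since separating the applications made no difference.

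Next, run mock, propyl gallate, KI and both together, with both dyes, sampling after one dose and after five. Set the DHE gain on the brightest group, probably KI alone, and the DCF gain on mock. If KI alone exceeds mock and propyl gallate pulls it down, you have two opposing effects, and any KI phenotype could reflect less peroxide, more superoxide or both. If only the combination misbehaves, suspect injury. Confirm any rise with NBT staining, since red DHE fluorescence isn't entirely specific.

If you simply want lower superoxide, drop the KI and titrate propyl gallate upwards, or try Tiron.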